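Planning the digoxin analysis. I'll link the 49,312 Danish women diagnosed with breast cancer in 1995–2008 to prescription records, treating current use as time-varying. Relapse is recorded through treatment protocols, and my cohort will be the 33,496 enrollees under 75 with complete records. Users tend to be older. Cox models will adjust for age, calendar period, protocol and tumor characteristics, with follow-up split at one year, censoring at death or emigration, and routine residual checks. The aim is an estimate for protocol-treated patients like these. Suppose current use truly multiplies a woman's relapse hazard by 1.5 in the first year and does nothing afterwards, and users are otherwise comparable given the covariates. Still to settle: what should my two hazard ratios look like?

I want to check what each processing step does to the comparison besides its intended job. The age cutoff removes many of the likeliest digoxin users, so could it distort the association? It selects on a baseline characteristic, applies equally to users and non-users, and leaves age adjustment to handle the remaining imbalance. A different effect in older women would limit generalisation, but they are outside my target population. Requiring enrolment and complete records could bias things if inclusion depended jointly on use and later relapse, but I have no reason to expect that, given comparable users. These filters mainly cost me exposed events.

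Censoring at death also removes users faster, since they have heart disease. That lowers the proportion ever seen to relapse, but I am estimating the hazard among women still alive, which is preserved under my supposition.

Splitting at one year makes the later comparison conditional on remaining relapse-free. An early excess could remove susceptible users and make digoxin look protective afterwards. But if first-year risk is roughly 3% in non-users, it is about 4.5% in users, and losing that extra 1.5% is far too little to move the later ratio noticeably.

For precision, I'll assume roughly 1% are current users, or 300 to 400 women. That gives about 15 exposed relapses in the first year and a standard error near 0.26 on the log scale. Later follow-up might provide around 50, with a standard error near 0.14.

So I should expect about 1.5 in the first year and about 1.0 afterwards, with rough 95% intervals of 0.9 to 2.5 and 0.75 to 1.3. The design estimates the right quantities for protocol-treated women under 75, although the real first-year effect could easily miss statistical significance.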